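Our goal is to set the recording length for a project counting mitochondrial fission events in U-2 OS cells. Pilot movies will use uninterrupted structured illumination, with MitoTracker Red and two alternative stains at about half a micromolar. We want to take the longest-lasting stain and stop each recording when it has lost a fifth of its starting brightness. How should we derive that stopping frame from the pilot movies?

The stopping frame will come from intensity within mitochondria. Under these conditions, MitoTracker Red shows up in the endoplasmic reticulum (ER) within tens of frames. Whole-cell brightness counts that fluorescence, so it could select the wrong stain and extend recordings beyond our intended signal limit.

For every pilot frame, we will try an automatic threshold and inspect the mask for missed faint mitochondria or included ER. Mean intensity in the accepted mask, divided by its first-frame value, will be plotted alongside the equivalent whole-cell trace. We will record when the mitochondrial trace falls to 0.80, plus its final value to catch late differences. This trace represents usable signal, combining bleaching, leakage and swelling.

Off-target fluorescence will get its own score, with line profiles against an ER marker to locate it. Because swelling can occur without visible leakage, we will also report when mitochondrial full width at half maximum reaches 125% of baseline.

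Wherever the traces disagree, the mitochondrial trace will determine both the stain and the stopping frame.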